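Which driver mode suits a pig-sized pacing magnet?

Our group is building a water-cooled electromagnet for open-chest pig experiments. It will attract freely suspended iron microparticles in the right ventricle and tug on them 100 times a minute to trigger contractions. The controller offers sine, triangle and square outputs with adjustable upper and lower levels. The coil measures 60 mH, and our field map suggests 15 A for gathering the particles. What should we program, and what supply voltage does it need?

The usual instinct is to oscillate above a steady floor so that blood cannot sweep the iron away. Unfortunately, iron held that way barely paces. It apparently has to slacken off the wall and collide with it anew for each beat.

Use a constant 15 A while injecting and for up to a minute afterward, allowing at least 30 seconds. Then select square output with a lower level of zero. Start at 30 A for 50 ms, leaving the other 550 ms unpowered. Short rests defeat the release, and smooth waveforms stimulate poorly.

For 20 ms edges, you need roughly 0.06 H × 30 A / 0.02 s = 90 V, plus allowance for resistance. The driver needs comparable reverse voltage at turn-off, since a plain flyback diode can leave a long current tail. Measure that decay and choose a low-coercivity core.

Accept some particle loss, which may matter less in a large heart, and watch coil temperature. Experience in pigs is scant, so confirm synchronized beats on arterial pressure. Anchored magnets may behave differently.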